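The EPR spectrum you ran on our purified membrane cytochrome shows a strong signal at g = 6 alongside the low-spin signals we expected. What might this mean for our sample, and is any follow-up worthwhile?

A g = 6 signal indicates high-spin ferric heme, which is five-coordinate or has a weak sixth ligand such as water. It may represent only a small fraction of your sample, because it looks much stronger per spin than broad low-spin signals.

The likely sources, in order, are:

1. Some heme has lost an axial ligand during purification or freezing. In some proteins, even a mild detergent such as DDM may cause this while the heme stays bound. A different detergent, added lipid and rapid freezing with 10 to 20% glycerol often help.
2. The sample contains free heme or a contaminant such as a terminal oxidase. Another chromatography step should reduce the signal relative to the low-spin ones.
3. The protein has a native high-spin heme, in which case the proportion should be reproducible between preparations.

Some follow-up is worthwhile, starting with a room-temperature optical spectrum of the oxidized sample. A band near 620 to 640 nm suggests high-spin heme is present in solution, although a small fraction could escape detection. Compare never-frozen material if you have it, and check activity.

We can also estimate the proportions by simulating spectra recorded under nonsaturating conditions against a standard. If the high-spin fraction is a few percent and activity is normal, carry on. If it is substantial, send a fresh preparation, ideally with half purified in a second detergent, and matching buffer blanks. A variable amount points to damage or contamination, while a consistent one heme per protein suggests a native site. Check that this holds in both detergents, since ligand loss caused by one could also be reproducible.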